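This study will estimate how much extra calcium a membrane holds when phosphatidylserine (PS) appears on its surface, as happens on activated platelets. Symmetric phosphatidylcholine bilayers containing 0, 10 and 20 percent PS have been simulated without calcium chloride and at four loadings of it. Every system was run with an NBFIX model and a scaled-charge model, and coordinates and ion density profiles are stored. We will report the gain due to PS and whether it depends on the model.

The gain will be calculated from direct calcium–oxygen contacts. Profiles cannot supply the PS-free baseline, because hydrated and coordinated ions overlap in depth. On phosphatidylcholine, NBFIX removes much of the direct binding yet can leave a profile like that from charge scaling. Subtracting peak areas would carry that ambiguity into every estimate.

1. We will select phosphate and ester carbonyl oxygens on all lipids, plus PS carboxylate oxygens. The last are essential, since NBFIX calcium may prefer them.
2. The cutoff will be the first minimum of the calcium–oxygen radial distribution function, approximately 0.325 nm, verified in each model and varied slightly to test sensitivity.
3. Each ion whose shortest periodic distance to the selection is below the cutoff will contribute one count per frame. The time average will be divided by the lipid total across both leaflets.
4. Bulk concentration will be 55.5 M × calcium ions/water molecules in the solvent most remote from the bilayer.
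5. Each run will give one point on a plot of bound calcium per lipid against bulk concentration, with experimental isotherms added where available. The gain is the PS curve minus the PS-free curve, evaluated only where their bulk concentrations overlap.
6. We will record contact durations and require repeated binding and release, extending runs that lack it.
7. For PS-free bilayers, headgroup α and β order parameters will be computed as S = ⟨3cos²θ − 1⟩/2, with θ the angle between the C–H bond and the normal. Shifts from salt-free values will be compared with NMR at equal bulk concentration. This test is unreliable for PS.

We make no prediction about which model binds more with PS. The evidence is mixed, and NBFIX may match or exceed charge scaling, so both gains will be reported. Profiles will be used separately to describe total accumulation, including water-separated ions.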